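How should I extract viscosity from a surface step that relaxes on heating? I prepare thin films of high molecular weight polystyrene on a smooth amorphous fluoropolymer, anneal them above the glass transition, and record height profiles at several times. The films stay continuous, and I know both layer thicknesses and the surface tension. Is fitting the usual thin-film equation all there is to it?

The usual fit holds the melt stationary at the wall, so it mistakes sliding for low viscosity while still matching the profiles well. Slip is much weaker in levelling than in dewetting, probably because some chains stay adsorbed, but it can still dominate.

For your materials, the slip length b levels off around 300–350 nm beyond roughly 100 kg/mol. The plateau is aNe/n, where the monomer size a is 0.3 nm, the entanglement length Ne is 517 monomers, and the adsorption parameter n is 0.45. Keep those constants together, since n was fitted with that Ne. A few tens of nanometres is appropriate only for short chains.

Your fit will underestimate viscosity by about 1 + 3b/h₀, where h₀ is the base thickness plus half the step. That is sixfold at 200 nm and still twofold at 1 µm.

To separate the effects, anneal an identical film on bare silicon alongside yours. Fit it with b = 0 to get v, surface tension divided by viscosity. Then fix v and the thicknesses, and fit only b on the fluoropolymer using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].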